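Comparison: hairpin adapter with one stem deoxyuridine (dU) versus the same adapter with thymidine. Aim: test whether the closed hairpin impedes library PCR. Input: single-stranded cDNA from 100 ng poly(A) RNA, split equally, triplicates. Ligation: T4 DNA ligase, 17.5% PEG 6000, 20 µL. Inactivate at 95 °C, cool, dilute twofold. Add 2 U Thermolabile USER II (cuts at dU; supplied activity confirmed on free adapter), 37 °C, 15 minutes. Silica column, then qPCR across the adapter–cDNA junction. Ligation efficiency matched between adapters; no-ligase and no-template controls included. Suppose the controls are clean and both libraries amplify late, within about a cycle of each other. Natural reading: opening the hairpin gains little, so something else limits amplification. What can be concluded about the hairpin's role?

Similar amplification tells us about the hairpin only if one library was opened and the other stayed closed, so let's see whether that happened. Matched ligation rules out unequal amounts of product, and clean controls argue against background masquerading as library. The 95 °C step comes before the enzyme goes in, so it can't have killed the USER. Could it have left the stem melted? A hairpin refolds quickly on cooling, so that seems unlikely too.

Then there's the activity check. It shows that the supplied enzyme cuts free adapter, but what does the enzyme meet in your tube? Nothing has been purified yet, because the column comes afterwards. Twofold dilution leaves 8.75% PEG, along with heated ligation components, cDNA and all the unligated adapter. PEG at that level needn't stop the enzyme, but crowding can change how it binds and reaches DNA, and nothing here shows that it works in this mixture. Leftover adapter also carries dU and competes with the ligated product, probably greatly outnumbering it. With a fixed 2 U and only 15 minutes, complete cutting can't be assumed.

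Would incomplete cutting really hide a large effect? Suppose opened molecules yield a hundred times more amplifiable template, but only 1% get cut. The total signal roughly doubles, which is one cycle. So a severely inhibitory hairpin with poor cleavage could give just what you describe, with both libraries late and close together. A harmless hairpin with another bottleneck could give the same, and none of your controls separates the two, since they don't measure cleavage of the ligated product.

That leaves the hairpin's role unresolved. All you can conclude is that this USER treatment gave little benefit. I'd repeat the comparison with a column cleanup before digestion, using the recommended buffer, and confirm cleavage on a denaturing gel with a defined-length ligation product carried through the same steps. If that product is mostly cut and both libraries still amplify late together, then look for another bottleneck.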